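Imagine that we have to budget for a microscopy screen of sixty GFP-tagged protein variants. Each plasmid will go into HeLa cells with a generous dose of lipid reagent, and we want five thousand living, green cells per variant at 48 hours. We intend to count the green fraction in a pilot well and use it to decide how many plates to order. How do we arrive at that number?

You might multiply the green fraction by the number of cells you expect in a well. But that assumes the cells survive. Lipofection can kill over half of a HeLa culture in two days, and much of the killing is apoptosis driven by caspases. Focus on the bottom of the well and you miss the dead cells drifting above it.

So we protect the cells, in both the pilot and the screen. Twenty minutes ahead of the complexes, we add Q-VD-OPh, a pan-caspase inhibitor, to 100 µM, and it stays for the full 48 hours. You can get around three times the green fraction, though a gentle protocol may gain less. We would leave it out if the screen concerned a caspase-dependent process.

Now for the budget. Alongside matched DMSO and untransfected controls, pool floating and attached cells and measure dye exclusion and fluorescence. Multiply total cells by the viable fraction, then by the green fraction among viable cells. Divide five thousand by that yield, round up, and order enough plates for sixty times that many wells.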